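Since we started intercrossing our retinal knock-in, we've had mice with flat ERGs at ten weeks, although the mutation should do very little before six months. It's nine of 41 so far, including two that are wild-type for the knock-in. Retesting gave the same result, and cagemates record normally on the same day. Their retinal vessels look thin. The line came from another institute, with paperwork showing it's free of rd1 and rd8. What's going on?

Most likely a second, recessive retinal degeneration mutation is segregating independently of your knock-in. Nine of 41 is close to a quarter, two affected mice lack the knock-in, and thin vessels suggest real photoreceptor loss. Intercrossing would have brought the hidden copies together.

1. Retest for rd1 first, using affected mice, their parents and a C3H control. It fits perfectly, and the paperwork may describe other animals or predate an outcross. The rd8 allele wouldn't flatten an ERG this early.
2. Do OCT or histology on a few affected mice and normal siblings. A nearly absent outer nuclear layer confirms degeneration, while a preserved one points toward a phototransduction or visual cycle defect.
3. If rd1 is negative, suspect another allele, such as rd10, or a new mutation. The rd1 assay targets Pde6b exon 7 and misses rd10, so Sanger sequence exon 13 for c.1678C>T, which takes just one amplicon. If rd10 is the cause, affected mice will show T alone and their parents both C and T. Otherwise, sequence the exomes or genomes of two or three affected mice and their parents, checking the rest of Pde6b first.

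Meanwhile, save tissue from all nine and pause the pairs that produced them. Once you have an assay, breed only from knock-in mice free of the second allele, since about two thirds of normal siblings will carry it. Without one, outcross to C57BL/6J and test-mate prospective breeders to affected mice, keeping those with at least eight pups, all normal. Tell the source institute, and recheck any data already collected.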